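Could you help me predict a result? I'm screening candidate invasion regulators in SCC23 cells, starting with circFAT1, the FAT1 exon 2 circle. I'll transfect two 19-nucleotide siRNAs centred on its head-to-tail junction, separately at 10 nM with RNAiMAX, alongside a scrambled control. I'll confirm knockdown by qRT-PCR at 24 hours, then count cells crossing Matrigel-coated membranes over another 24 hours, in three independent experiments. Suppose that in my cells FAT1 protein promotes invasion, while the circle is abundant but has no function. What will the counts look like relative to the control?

The membrane count reflects how many cells survive, cross the Matrigel and remain attached. Removing a functionless circle changes none of these, so any difference would have to come from something else the siRNAs do.

The obvious candidate is linear FAT1 mRNA, which contains both halves of the target and encodes a protein that promotes invasion. Those halves, however, lie at opposite ends of a long exon. A centred 19-nucleotide guide finds only about nine or ten contiguous matching bases at either site, perhaps a few more if the neighbouring exon ends similarly. Efficient Argonaute cleavage needs pairing through the seed and well beyond the central cleavage position. One half supplies little more than a seed match, and the other lacks the seed. Seed-mediated repression remains possible, but it is generally weak outside the 3′ UTR, where neither site lies. A substantial fall in FAT1 protein within 48 hours is therefore unlikely.

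Either siRNA could also repress unrelated transcripts through its seed, which a scrambled control would not reproduce. At 10 nM this is possible, but there is no particular reason to expect a large invasion effect, especially from both siRNAs if their seeds differ.

The counts should be approximately the same as the control for both siRNAs, within ordinary assay variation, despite clear knockdown of the circle. Measuring linear FAT1 in the same RNA, with primers spanning downstream exons, should show it essentially unchanged. The screen would correctly score circFAT1 as having no effect on invasion.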